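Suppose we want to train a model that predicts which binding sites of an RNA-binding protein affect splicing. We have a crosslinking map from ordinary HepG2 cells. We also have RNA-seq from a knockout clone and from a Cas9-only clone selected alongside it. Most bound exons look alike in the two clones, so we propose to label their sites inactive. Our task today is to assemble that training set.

Notice that binding was mapped in parental cells, while function was judged against a selected clone. Such a clone can grow well and give a band while making far less protein than its parent. Exons that need the full amount would then look alike in control and knockout, and your model would learn to call real targets inactive.

So before assigning labels, blot several control clones and the knockout beside serial dilutions of parental lysate, with a loading marker. Keep the controls that come close to the parent, and sequence the parent too. For each event, divide spliced reads by spliced plus unspliced reads, or use the inclusion fraction for cassette exons. Confirm several known targets by RT-PCR, since a single responder may just be unusually sensitive.

Call a site inactive under these conditions when the control matches the parent, known targets respond and acute depletion agrees. Otherwise, label unchanged sites unresolved. We don't know how often controls run low, as the evidence comes from one cell line. Your blot will tell you about yours.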